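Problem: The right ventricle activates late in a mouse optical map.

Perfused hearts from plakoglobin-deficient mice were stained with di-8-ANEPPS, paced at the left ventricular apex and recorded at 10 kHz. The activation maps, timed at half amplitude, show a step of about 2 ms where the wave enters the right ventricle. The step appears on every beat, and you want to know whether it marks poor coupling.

Fluorescence from the thin right ventricular wall probably includes light from the septum, which can add a slow second phase to the upstroke. That extra amplitude makes half-amplitude times roughly 2 ms late, enough to explain your whole step.

Inspect minimally filtered traces for a fast rise followed by a slow climb. Retime every site at its peak Savitzky–Golay derivative, checking that the peak falls on the fast rise. This only about halves the error. These sizes rest on limited evidence, so wherever upstrokes have two phases, report both timings and check with electrodes before blaming coupling.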